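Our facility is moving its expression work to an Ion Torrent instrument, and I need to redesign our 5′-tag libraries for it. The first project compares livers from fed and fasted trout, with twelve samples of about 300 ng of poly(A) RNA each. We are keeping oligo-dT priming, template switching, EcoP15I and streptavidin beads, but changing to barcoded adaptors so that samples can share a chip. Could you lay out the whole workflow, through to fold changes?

The key choice comes before any instrument-specific step: put 5′ biotin-TEG on the oligo-dT primer as well as the switching oligo. Labeling the switching oligo alone looks more selective, but a bare primer can give rise to byproducts containing its own sequence, which waste reads on any sequencer.

1. Design the primer with 5′ biotin-TEG, an EcoP15I site and 20 bases of oligo-dT. Design the switching oligo with 5′ biotin-TEG, a PCR handle and an EcoP15I site. Keep that handle off the primer. Both cDNA ends will be captured, and the handle is what lets PCR select the 5′ end.
2. Reverse-transcribe at least 100 ng of poly(A) RNA with each oligo at about 1.2 µM, then hydrolyze the RNA.
3. Make double-stranded cDNA in about three PCR cycles, again with biotin-TEG on both primers.
4. Cut with EcoP15I, bind to streptavidin, and ligate barcoded adaptors bearing a degenerate two-base 5′ overhang.
5. Run about twelve cycles with platform-compatible primers against the adaptor and handle. Excise the band corresponding to both adaptors plus roughly 25 bases.
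6. Read from the ligated adaptor into the tag.
7. Before filtering a pilot run, calculate the share of reads matching the reverse-transcription primer or its reverse complement. Support for the modification is only qualitative, and your design is new, so prepare one liver RNA with both modified and plain primers and compare them.
8. Map the tags. Where untranslated regions are poorly annotated, extend gene models over the observed peaks without overlapping same-strand neighbors.
9. Calculate expression as 1,000,000 × gene tags ÷ all mapped tags, with no adjustment for length, and compare fasted with fed fish.
10. Confirm several genes by qRT-PCR. Ratios are more reliable than absolute levels, and internal EcoP15I sites can skew nearby counts about threefold.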